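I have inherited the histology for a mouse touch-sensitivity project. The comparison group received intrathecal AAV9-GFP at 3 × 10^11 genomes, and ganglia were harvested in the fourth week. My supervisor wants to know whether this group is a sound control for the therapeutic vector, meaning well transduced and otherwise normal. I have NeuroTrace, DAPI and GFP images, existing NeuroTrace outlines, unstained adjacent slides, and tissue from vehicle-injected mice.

Can those outlines establish that the tissue is normal? They contain only cells that still stain. At this dose, some of the greenest neurons may have lost their Nissl signal, and others may have given way to knots of satellite cells. I could certify the control as healthy simply because the affected cells were never selected.

Damage matters most for this decision. I'll have the spare slides coded and stained with hematoxylin and eosin, then rank them from lesion-free, through mononuclear cell increases, to nodules replacing neurons. I'll also compare neurons per section and size classes, split at about 22 µm, against vehicle. Matching values would argue against major loss, though only stereology would measure it.

For coverage, I need to look between the outlines for green, neuron-shaped cells with nuclei, using one vehicle-derived threshold. Each goes into both the positive count and the total for its mouse. I don't know whether there will be many, and the fix is unvalidated, so I'll retain the uncorrected percentage too.

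If I find lesions, I'll report coverage among survivors and warn that this group's touch responses may reflect injury.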